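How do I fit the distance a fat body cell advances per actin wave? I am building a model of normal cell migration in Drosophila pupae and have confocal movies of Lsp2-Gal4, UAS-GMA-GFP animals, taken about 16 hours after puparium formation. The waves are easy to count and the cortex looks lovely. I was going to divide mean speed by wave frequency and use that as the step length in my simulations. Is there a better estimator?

Settle the speed first, because its bias can carry into your step length and every simulation. GMA-GFP changes how fast these cells move, apparently slowing them. It lacks the conspicuous actin defects of Utrophin-GFP, which also slows them, so neither a lovely cortex nor earlier use validates it.

Collect your inputs with LifeAct-GFP, which has no significant speed effect with this driver. That does not prove every line harmless, so test yours. Drive nuclear mCherry with and without LifeAct-GFP, and film roughly 20 pupae each for three hours at your current stage, matching body region and frame interval. Widefield is enough. Correct the nuclear tracks, keep those of 90 minutes or longer, and average path length/duration within each pupa. Compute reporter mean/control mean − 1, bootstrapping pupae for a confidence interval.

Count waves in horizontally moving cells using 20-minute confocal movies at 30-second intervals. Expect about two, strongest at the rear, with a shifting, incomplete meshwork. If dynamics are normal and the bias is tolerable for your model, calculate your ratio and state the frame interval used for speed.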